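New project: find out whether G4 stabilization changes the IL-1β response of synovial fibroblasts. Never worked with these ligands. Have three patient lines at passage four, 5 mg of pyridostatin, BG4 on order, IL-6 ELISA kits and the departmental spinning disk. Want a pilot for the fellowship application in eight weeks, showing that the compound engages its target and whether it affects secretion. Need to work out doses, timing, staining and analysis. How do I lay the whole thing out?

I'll find a tolerated dose first, then test vehicle and pyridostatin, each with and without IL-1β, in all three lines, measuring BG4 staining and IL-6 in parallel.

- In weeks 1 and 2, I'll expand and bank cells, aiming to finish by passage seven. I'll freeze 10 mM pyridostatin aliquots, using the salt's molecular weight, and order IL-1β, anti-FLAG, secondary and γH2AX antibodies.
- In week 3, I'll test viability at 0.5, 1, 2, 5 and 10 µM for 24 and 48 hours, with and without IL-1β, and titrate IL-1β from 0.01 to 1 ng/ml for a submaximal response. Supernatants may need diluting 100-fold or more.
- In week 4, I'll establish staining with 4% formaldehyde for 10 minutes, 0.1% Triton, blocking, BG4, anti-FLAG, secondary and DAPI, including no-primary and DNase controls.
- In weeks 5 and 6, I'll pretreat triplicate wells at two tolerated doses for four hours, add IL-1β for 20 hours, then collect medium and fix.
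- In weeks 7 and 8, I'll count foci in at least 100 nuclei per condition from identically acquired z-stacks, normalize IL-6 to cell number and plot paired donor values (n = 3).

I'll judge target engagement from pyridostatin versus vehicle without IL-1β. In macrophages, LPS given with or before the ligand can prevent the BG4 rise. That may not apply to IL-1β in fibroblasts, and the stimulated pair will show whether the rise holds on this schedule.

Pyridostatin causes DNA damage, which can itself alter IL-6, so I'll stain γH2AX alongside. If BG4 stays flat, treated U2OS cells will check the assay. If secretion changes, reproducing that with PhenDC3 would strengthen the G4 argument.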